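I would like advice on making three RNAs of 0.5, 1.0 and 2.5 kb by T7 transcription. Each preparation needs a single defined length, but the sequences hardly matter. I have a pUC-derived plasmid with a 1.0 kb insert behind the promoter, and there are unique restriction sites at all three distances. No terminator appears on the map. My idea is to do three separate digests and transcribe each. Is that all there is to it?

The two shorter templates end within the insert and should be fine. The longest probably runs into the pUC replication origin, which can behave as an unannotated T7 terminator. Plan on roughly half the molecules ending early if it does, even after a perfect digest.

Measure from the transcription start to the first edge of the origin that the polymerase would meet, and treat that distance as your length limit. If it is 1.4 kb, say, you need at least 1.1 kb more insert. Clone that between the promoter and origin, then choose a cut or reverse primer at 2.5 kb, ahead of the origin. You could also amplify an origin-free 2.5 kb region from another source, putting the promoter on the forward primer. Amplifying your present backbone would simply preserve the stop.

Verify that each final template carries just one T7 promoter. Before scaling up, examine small, DNase-treated reactions on a denaturing gel, because replacement DNA can cause stops too. The figure of one half rests on limited evidence and may not hold for your origin's orientation or your conditions. Running the original long template alongside will show how it behaves.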